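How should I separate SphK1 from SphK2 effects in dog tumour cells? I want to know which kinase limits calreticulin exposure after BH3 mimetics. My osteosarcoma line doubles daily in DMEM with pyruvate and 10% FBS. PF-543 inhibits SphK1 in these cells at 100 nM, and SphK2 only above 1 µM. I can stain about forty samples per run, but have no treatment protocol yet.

Best answer. Most people would ask whether the drug keeps its selectivity in dogs, but your potency figures settle that. I'd look at the fact that your cells have two sources for one molecule, and you control only one. When the uncontrolled source is ample, adjusting the other tells you little about how much the molecule matters. In certain rhinoceros stem cells, withholding the growth factor BMP4 during germ-cell induction does no harm, possibly because an earlier culture step has already provided it.

Your cells make sphingosine-1-phosphate (S1P), and also receive it in FBS. Blocking SphK1 might thus look ineffective, and any response at higher doses would be pinned on SphK2. This is the probable explanation for high dose requirements in human DLD-1 cells, where 100 nM can work once serum lipids are gone. In your line it's a possibility to check.

Do the isoform test in delipidated serum straight away, because needing micromolar drug in normal FBS can't establish SphK2's involvement. Let the cells attach for 24 hours, rinse, and split the wells between 5% delipidated and 5% ordinary FBS. Pick a submaximal stimulus separately for each, then test vehicle, 100 nM, 1 µM and 5 µM PF-543 with and without it. In duplicate, that's 32 samples. A gain at 100 nM in delipidated serum would favour SphK1, and restoring albumin-bound S1P should remove it if S1P is the mask.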